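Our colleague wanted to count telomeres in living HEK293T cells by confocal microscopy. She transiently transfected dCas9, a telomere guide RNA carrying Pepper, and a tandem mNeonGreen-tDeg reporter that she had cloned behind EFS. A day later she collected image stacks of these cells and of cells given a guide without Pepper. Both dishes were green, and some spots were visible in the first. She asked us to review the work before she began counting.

The counting should wait, because the dish without Pepper ought to be nearly dark. Degradation removes unbound reporter only within a window of expression. EFS is weaker than full CMV, yet it can apparently outpace that removal, leaving a haze that hides faint spots. Raising the display threshold will not recover the lost contrast.

We recommend the following sequence.

1. Move the reporter to UbC and make a miniCMV version for comparison. With circular Pepper, expect whole-cell activation of around tenfold for UbC, sixfold for the dimmer miniCMV and only twofold for EFS. Using less EFS plasmid might help, but needs testing.

2. Transfect each version with and without circular Pepper, keeping aptamer expression comparable. Measure at the planned imaging time with fixed settings.

3. Divide mean fluorescence with Pepper by mean fluorescence without it, preferably by cytometry. State whether autofluorescence was subtracted, since subtraction raises the ratio. Keep the highest ratio that comes with a nearly dark control and usable signal, then confirm it on the confocal with the actual guide.

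4. Compare against an untagged reporter under the same promoter. A working degron should remove roughly nine tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If a correctly built construct glows, compare transcript levels by qRT-PCR and weaken the promoter.

5. If spots are too faint, brighten each molecule. Under miniCMV, a twelve-unit split-GFP design may roughly triple the contrast of four tandem proteins.

6. Add an N-terminal nuclear localization signal, which should preserve switching and reveal more telomeres.

The expected ratios come from limited evidence with four-copy mNeonGreen at 24 hours, and overloaded degradation is an inference. They do not predict the contrast of individual spots, so she should choose her final construct from her own images and controls.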